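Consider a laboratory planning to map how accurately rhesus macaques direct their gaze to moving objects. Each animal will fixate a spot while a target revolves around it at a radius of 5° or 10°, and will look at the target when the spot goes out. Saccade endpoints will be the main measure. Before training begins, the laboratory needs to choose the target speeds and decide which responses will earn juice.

Most people would pick a rate that attention can follow and reward only landings close to the target. In humans, however, saccades fall short well below the attentional tracking limit, losing nearly half their amplitude at 2 revolutions per second (rev/s) on a 12° radius. That is a reason to check macaques, especially as a tight acceptance window would hide any undershoot.

Human undershoot appears to follow linear speed, so try a ceiling of v = 20°/s. With f = v/(2πR), this is 0.64 rev/s at 5° and 0.32 rev/s at 10°. Pilot nearby speeds at both radii, matched once for linear speed and once for revolution rate. Intermix stationary targets, blank the target at saccade onset to limit adaptation, reward generously and retain short saccades.

Compare each animal's gain, or amplitude divided by radius, with its stationary baseline. Analyse direction separately, because the ceiling protects only amplitude. Adopt a single ceiling if gain is acceptable and agrees at matched linear speed, and otherwise give each radius its own.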